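Toluidine Blue is supposed to reveal pectin in plant cell walls. Leaf hairs detached by vortexing colour within minutes, but gently detached ones can need an hour, probably because uninjured cells admit dye slowly. A quick look suggests missing pectin.

Fish vaccine tests have a similar difficulty. A brief bacterial bath can leave most unvaccinated kingfish healthy unless their skin is nicked, probably because skin and mucus impede entry. In both cases, an undamaged subject can seem unresponsive.

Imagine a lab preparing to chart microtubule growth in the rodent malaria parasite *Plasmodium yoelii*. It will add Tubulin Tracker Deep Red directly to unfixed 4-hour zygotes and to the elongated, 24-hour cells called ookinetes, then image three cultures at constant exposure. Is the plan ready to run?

These cells also meet their reagent with their surfaces whole. If the older ones are better sealed, like the gently handled hairs or uncut fish, growth will look like loss. In the related *P. berghei*, zygotes label while intact ookinetes can stay dark. Labs report mixed results, however, and for *P. yoelii* this is only a suspicion.

A pilot should come first. The supported remedy resembles the nick more than the longer soak: treat ookinetes with 250 µg/mL lysophosphatidylcholine, which makes membranes leaky, for 2 minutes, then wash and stain beside untreated cells. If entry is limiting, some treated cells should gain a fluorescent outline. Report how many do, and compare stages by pattern instead of brightness.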